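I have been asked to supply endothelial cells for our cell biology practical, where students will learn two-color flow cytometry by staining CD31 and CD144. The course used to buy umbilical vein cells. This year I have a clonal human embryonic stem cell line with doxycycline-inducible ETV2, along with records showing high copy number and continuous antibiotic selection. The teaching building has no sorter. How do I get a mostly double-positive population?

My biggest decision is what to put the doxycycline in. I would naturally reach for LaSR, since it supports endothelial differentiation through mesoderm, but with direct ETV2 induction it may leave only a third of the cells double-positive. Even mTeSR tends to give around four-fifths, and plain DMEM/F12 can pass nine-tenths.

Insulin alone pulls purity down, so I will keep Advanced DMEM/F12, Essential 6, ITS, N-2 and standard B-27 out of the induction. It cannot be the whole explanation, because mTeSR contains it too.

These are my steps.

1. On day −1, I seed single cells on Matrigel in mTeSR with ROCK inhibitor at 100,000–300,000 cells/cm². I want them almost confluent by morning. Numbers will drop, so leaving growing room gains nothing.
2. On day 0, I change to plain DMEM/F12 with 1 µg/mL doxycycline and nothing else for three days. I must resist supplementing it when cells die.
3. On day 3, I look for even cobblestones and stain a sample. Colony-like clumps mean incomplete conversion. I replate the rest on collagen IV at about 30,000 cells/cm² in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Insulin is fine from here.
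4. On day 5, I count and stain again, budgeting for roughly four endothelial cells per starting cell.
5. Before the class, I confirm acetylated LDL uptake, cord formation and ICAM1 induction by TNF-α.

The evidence covers very few lines, all clonal and high-copy, and other labs have had mixed outcomes. I will rehearse with three densities across the range and an mTeSR comparison, recording day 3 purity and yield per input cell. If purity disappoints, I will inspect the medium label and seeding counts before suspecting a silenced transgene.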